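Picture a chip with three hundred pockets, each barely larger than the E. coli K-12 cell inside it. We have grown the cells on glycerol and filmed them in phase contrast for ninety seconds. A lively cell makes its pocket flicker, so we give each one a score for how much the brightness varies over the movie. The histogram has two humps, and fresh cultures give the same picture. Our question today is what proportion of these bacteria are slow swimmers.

Notice how tight those pockets are. A confined swimmer can alternate between vigorous motion and long lulls, so the lower hump can include good swimmers filmed mostly during lulls. Every replicate repeats that overcount. Instead, slide a five-second window along each brightness trace, dividing its standard deviation by an empty pocket's. Fit two Gaussians to the pooled values, if bimodal, and call windows below their crossing slow. Count only cells that are slow in nearly every window, and report time spent slow separately. If longer movies keep shrinking your count, it is an upper bound.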